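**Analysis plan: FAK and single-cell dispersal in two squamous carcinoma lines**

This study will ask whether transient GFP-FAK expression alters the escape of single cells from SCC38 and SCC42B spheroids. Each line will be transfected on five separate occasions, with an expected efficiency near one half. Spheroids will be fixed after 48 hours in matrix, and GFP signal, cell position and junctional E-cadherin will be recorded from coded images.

All effects will be estimated against separate GFP-only spheroids, prepared on the same occasion and matched for size and transfection efficiency. GFP-negative cells within test spheroids will not serve as controls. In these lines they account for most of the shedding induced by GFP-FAK transfection, so using them would invert the estimated effect.

Each cell will be assigned a reporter status and an interior, edge or detached position. The outcome, D, is the detached count divided by the total count in the relevant group. The primary estimate will be D(test) − D(control) for all cells, calculated per transfection and summarized by line. Secondary estimates will compare positive cells with control positives and negative cells with control negatives. Differences are specified because control detachment may be absent.

Junctional E-cadherin will undergo the same three comparisons at matched positions under identical acquisition settings. Total E-cadherin and invasion area will be descriptive only, since bulk measures can conceal these changes.

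The conclusion for each line will rest on the all-cell estimate, with subgroup contributions reported afterward.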